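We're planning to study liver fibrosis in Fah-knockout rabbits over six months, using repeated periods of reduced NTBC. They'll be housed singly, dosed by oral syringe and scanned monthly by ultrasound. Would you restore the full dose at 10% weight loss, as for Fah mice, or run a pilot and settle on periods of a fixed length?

The usual worry is that sick animals drink less medicated water, but syringe dosing takes care of that. I'd look at where your 10% came from. A cutoff validated in one population presumes the same link between signal and condition in the next. Scoring stillness as sleep, for instance, works in lean mice yet can miss obese mice's extra sleep, possibly because of their body width.

Your signal could similarly miss liver damage, costing animals before fibrosis develops. For rabbits, that's only a suspicion.

I'd run the pilot. In Fah-deficient rats, weight follows injury unreliably, so even reduced dosing is timed: 7 days at 0.2 mg/L in water, then 4 at 5 mg/L. Nine-day phases kill about half. Don't copy those numbers. In small groups, compare weight with the liver enzymes ALT and AST, and find a dose that injures while prolonging survival. Then fix the longest phase tolerated repeatedly, always rescuing sick animals early.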